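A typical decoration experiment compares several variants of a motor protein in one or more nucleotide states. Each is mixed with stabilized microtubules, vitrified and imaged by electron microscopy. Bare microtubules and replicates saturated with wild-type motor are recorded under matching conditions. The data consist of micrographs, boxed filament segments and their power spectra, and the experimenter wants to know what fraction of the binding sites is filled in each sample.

A quick ranking by the 80 Å layer line would label well-bound but mobile motors as scarce. The reason lies in how their scattering adds up.

Binding sites repeat every 80 Å, so the motor amplitude at that spacing is proportional to occupancy, f. A head displaced axially by z contributes with a phase shift of 2πz/80. Averaging over Gaussian displacements of root-mean-square size σ multiplies the amplitude by exp(−2π²σ²/80²). Squaring gives

I ∝ f² × exp(−4π²σ²/80²).

In this simplified model, intensity drops to a quarter either when occupancy halves or when σ reaches 15 Å. Dividing by the 40 Å line does not cancel the disorder term.

Displacement does, however, conserve mass. An integral over the whole region visited by the heads therefore tracks occupancy, which leads to the procedure.

1. Inspect the micrographs for shaggy coats, which suggest disorder. Exclude damaged filaments and record their frequency.
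2. Align and sum segments in real space, regardless of apparent decoration, since selection would inflate coverage.
3. Average axially and scale to the tubulin wall, comparing equal protofilament numbers at similar defocus.
4. Integrate the outer density, M, widely enough to capture smeared heads. This matters most, because peak height and periodic contrast both decline with motion.
5. Place the controls at zero and one using C = (M − M_bare)/(M_saturated − M_bare).
6. Derive a cutoff from the spread among saturated replicates, bootstrapping over micrographs for uncertainty.
7. Compare summed power spectra with the controls separately. High C with a strong line means ordered decoration. High C with a weak line means disordered decoration, which passes for coverage but may reconstruct poorly.
8. Test disagreements and uncertain rejections by co-sedimentation in identical nucleotide and buffer, including motor without microtubules.

Experimental support is thin, and extremely mobile heads may vanish even from these averages, so validate C against your controls and binding assays.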